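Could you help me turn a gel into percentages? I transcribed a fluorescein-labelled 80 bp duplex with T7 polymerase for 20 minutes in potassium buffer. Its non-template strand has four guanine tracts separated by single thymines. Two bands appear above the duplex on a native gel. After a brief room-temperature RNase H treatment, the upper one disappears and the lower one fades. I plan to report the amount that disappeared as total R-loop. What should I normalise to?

Normalise to all the DNA in the undigested lane, but change your numerator to the sum of both shifted bands in that lane. Multiply the ratio by 100.

Your displaced strand can form a very stable G-quadruplex, and such R-loops can partly withstand gentle RNase H treatment. The leftover lower band may therefore be real product that your calculation would omit.

1. Transcribe with 1 mM ITP and 4 mM GMP in place of GTP. Inosine weakens the hybrid, so expect neither band.
2. Substitute 7-deaza-GTP plus GMP. Expect to lose just the upper band, whose quadruplex includes RNA.
3. Prepare a quadruplex-only marker by slowly cooling untranscribed DNA from 95 °C in 100 mM KCl and 40% PEG-200. Both bands should run well above it.
4. Excite fluorescein directly, and report each validated band with the transcription time.

If the controls conflict, test the survivor for labelled RNA. Protection has not appeared in every lab, so follow digestion over time with your own enzyme at both 25 °C and 37 °C.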